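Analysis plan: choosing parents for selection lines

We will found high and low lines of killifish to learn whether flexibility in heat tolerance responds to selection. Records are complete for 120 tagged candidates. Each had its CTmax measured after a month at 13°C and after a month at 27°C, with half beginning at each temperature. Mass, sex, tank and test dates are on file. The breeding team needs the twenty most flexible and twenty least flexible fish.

Parents will be chosen within order groups. Warm acclimation and testing can leave CTmax about 1°C higher after a month in the cold, with no apparent reverse effect. A pooled ranking could therefore fill the low line with warm-first fish, wasting selection on tank history. Counterbalancing does not protect individual ranks.

1. We will fit `CTmax ~ temperature * order + log(mass) + sex + (1 | fish)`, adding replicated tank effects and separate variances by temperature if needed. Period duplicates the interaction and will be omitted.
2. We will report the order difference and its confidence interval at each temperature. A gap confined to 13°C will suggest carryover, and the founders' mean response will then come from first-month records.
3. We will calculate warm minus cold CTmax and select the top ten and bottom ten from each order.
4. Offspring will all be tested cold first, alongside constant-temperature controls.

These safeguards are reasoned but untested, and elapsed time could also contribute to an order gap. The controls will check for such drift.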